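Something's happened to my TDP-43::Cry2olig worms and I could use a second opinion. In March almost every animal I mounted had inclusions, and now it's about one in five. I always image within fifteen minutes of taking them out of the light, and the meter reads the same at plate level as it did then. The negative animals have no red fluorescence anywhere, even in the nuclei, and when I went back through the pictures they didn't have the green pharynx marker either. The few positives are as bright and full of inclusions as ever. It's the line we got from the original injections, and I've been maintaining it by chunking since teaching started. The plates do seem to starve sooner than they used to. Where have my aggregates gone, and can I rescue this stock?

Your worms have almost certainly been losing an extrachromosomal array. Injected arrays pass to only some progeny, and losing both red signal and pharynx marker fits that. Chunking lets the fitter noncarriers take over, which would also explain the earlier starvation.

The stock should be easy to rescue. Pick ten or so green-pharynx L4s onto separate plates, keep those that transmit best, and maintain them by picking marker-positive animals each generation. Work quickly, because GFP excitation also activates Cry2olig, and select experimental animals well before induction.

Freeze several vials as soon as you have plates rich in carriers. If transmission stays poor, thaw an early stock or reinject. If you want to keep chunking through teaching, integrate the array and outcross it, then recheck induction.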